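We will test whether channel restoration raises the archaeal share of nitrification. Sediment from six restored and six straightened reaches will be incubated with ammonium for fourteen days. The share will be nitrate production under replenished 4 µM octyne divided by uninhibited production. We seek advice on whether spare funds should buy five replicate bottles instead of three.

The ratio assumes that a standard disabling treatment leaves nothing working. When something remains, the outcome looks independent of the very thing still driving it. A protein mutated to stop binding its autophagy partners can keep most of them, possibly through neighbouring contacts, so binding wrongly seems dispensable.

Here bacteria could seem dispensable, exaggerating the archaeal share by different amounts in different reaches. Extra bottles would all share that bias.

Sediment bacteria can stay substantially active at this octyne dose, so spend the funds on checking inhibition. Add acetylene and no-ammonium treatments, and count both groups' amoA genes before and after incubation. Wherever bacteria grow and nitrate rises under octyne, estimate that sediment's surviving bacterial activity from a joint fit of all treatments. Only then compare reaches.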